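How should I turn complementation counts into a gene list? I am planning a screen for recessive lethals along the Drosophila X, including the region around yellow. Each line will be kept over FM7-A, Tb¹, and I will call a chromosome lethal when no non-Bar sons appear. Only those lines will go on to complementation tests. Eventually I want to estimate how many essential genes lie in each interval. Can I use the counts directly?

The usual rule assumes that a non-Bar son inherits nothing from the balancer, and that is unsafe here. Treat FM7-A, Tb¹ as an X;4 translocation. Its tip, 1Lt–1B2, and its rDNA ride on an unmarked fourth that separates from Bar and Tubby.

A son with a lethal in that tip can therefore inherit a wild-type copy on the fourth and survive. You would discard his line as nonlethal and underestimate the essential genes near yellow. Meanwhile, Bar sons without that fourth die, so they are a poor reference class for viability. Balancing probably works for most of the remaining X.

If you must keep this balancer, write both pieces into every cross, and size the screen from a pilot with the sexes scored separately. Before discarding possible tip lethals, retest them over another balancer with their fourth chromosomes replaced.

Since you haven't started and the tip matters to your estimate, run the screen with an intact balancer in a background that never carried the translocated fourth.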